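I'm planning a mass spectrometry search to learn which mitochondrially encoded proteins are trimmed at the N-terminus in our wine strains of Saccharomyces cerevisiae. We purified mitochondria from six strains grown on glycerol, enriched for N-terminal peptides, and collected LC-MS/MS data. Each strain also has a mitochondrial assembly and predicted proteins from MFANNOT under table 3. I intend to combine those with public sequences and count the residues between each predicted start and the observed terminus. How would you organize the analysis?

Rebuild your database first, taking gene coordinates from MFANNOT with `-g 4` and translating those genes separately with table 3. Your measurement depends on residue 1 being right. In a table 3 run, the program can choose an AUA in the AT-rich leader as the start, even though AUA initiation is unproven for these genes. You would then score residues that were never made as residues that were cleaved off. Nothing would look broken, because the added stretch is in frame.

Work in this order:

1. Rerun all six assemblies under table 4. It terminates at the same codons as table 3, so it creates no early stops.
2. Cut out and concatenate each gene's exons, then translate under table 3 and record that table in the exports. Keep MFANNOT's table 4 proteins out of the search. Their leucine for threonine at CUN and isoleucine for methionine at AUA would give incorrect peptide masses.
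3. Bring the public entries to the same standard, using their underlying DNA.
4. Make sure the core genes open with AUG and agree with curated homologs at the N-terminus. Resolve faulty introns, truncations and readthroughs individually.
5. Compare old and new starts. The excess is plausibly a few to a few dozen residues, enough to mimic a cleaved leader. That range is only inferred from base composition, so rely on your own comparison.
6. Add the nuclear proteome and usual contaminants, and search with semi-specific digestion, allowing for N-terminal formylation and your labeling chemistry.
7. For each confident terminus, calculate residues removed as its position in the corrected protein minus one. Treat these as candidate processing sites, since degradation also creates termini.

You can search the old extensions as separately labeled entries too. Convincing peptide evidence for an upstream start should outweigh the default choice of AUG.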